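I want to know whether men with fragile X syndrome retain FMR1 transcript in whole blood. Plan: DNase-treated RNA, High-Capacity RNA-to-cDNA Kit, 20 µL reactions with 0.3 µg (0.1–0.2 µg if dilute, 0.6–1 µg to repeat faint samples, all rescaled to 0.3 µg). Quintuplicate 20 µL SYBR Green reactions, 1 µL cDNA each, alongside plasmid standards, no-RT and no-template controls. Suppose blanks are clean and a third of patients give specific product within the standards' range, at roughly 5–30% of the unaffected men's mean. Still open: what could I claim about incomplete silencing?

I could claim that FMR1 silencing is incomplete in whole blood in about a third of these men, who retain transcript at roughly 5–30% of the unaffected mean.

Clean no-RT and no-template controls argue against genomic DNA and contamination, and the product is specific and within the standards' range, so it represents measurable FMR1 RNA.

Could rescaling from different RNA inputs mislead me? Plasmid standards don't test whether reverse transcription is proportional to input. However, 0.1–1 µg is within the kit's capacity, each input is within about threefold of the usual 0.3 µg, and cDNA makes up only 5% of each PCR, which limits inhibition. Modest nonlinearity could shift an individual percentage, but it could not create transcript from a silent gene. Any saturation in the high-input repeats would make me underestimate the faint samples. The claim and its approximate range therefore stand.

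Since whole blood averages over many cells, this residual expression could come from a minority with active alleles, as in mosaicism, or from low transcription in many.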